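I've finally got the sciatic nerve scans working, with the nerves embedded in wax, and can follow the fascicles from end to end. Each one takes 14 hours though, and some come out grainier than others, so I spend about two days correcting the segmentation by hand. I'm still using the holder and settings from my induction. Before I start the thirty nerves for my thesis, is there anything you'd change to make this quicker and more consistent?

I'd change the holder first, then shorten the scan. A general induction setup often leaves the nerve too far from the source, and varying amounts of wax could explain the uneven graininess.

1. Trim the wax to about 1 mm around the nerve and mount it upright in a thin polyimide tube or on a pin. Move it closer to the source and adjust the detector distance.
2. Assuming unstained tissue, try 40 to 60 kV without a filter, since low energies give better contrast.
3. Try 2 × 2 binning, keeping at least five to ten voxels across the smallest fascicle. Start with 1,500 to 2,000 projections and aim for two to four hours per field.
4. Warm up the source, let the mount settle for 30 minutes and take fresh flat fields each time.
5. Train a model on your corrected scans, using nnU-Net or Dragonfly, and add a few slices taken with the new settings. Alternatively, outline every twentieth slice and interpolate in 3D Slicer, checking branch points.

Test this on one nerve you've already segmented, comparing fascicle counts, areas and correction time, then fix the protocol for all thirty. If boundaries remain faint, try phase retrieval, or iodine staining on a spare nerve before embedding. Even keeping the long scan is reasonable if it saves you a day of corrections.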